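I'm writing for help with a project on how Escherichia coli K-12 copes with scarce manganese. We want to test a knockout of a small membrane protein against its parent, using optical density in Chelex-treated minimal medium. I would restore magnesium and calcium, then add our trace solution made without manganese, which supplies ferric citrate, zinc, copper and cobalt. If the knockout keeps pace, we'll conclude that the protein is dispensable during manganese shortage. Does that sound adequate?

The ferric citrate is what catches my eye. In Staphylococcus aureus, 1 µM iron lets the manganese-sensitive ΔrsaC mutant grow like wild type with no manganese added. Iron might be filling in for manganese in enzymes that take either, or the defect might arise only when both metals are short. I wouldn't assume that E. coli does the same, but I would check before calling your protein dispensable.

Preculture both strains overnight with magnesium and calcium restored but no trace solution. Dilute 1:100 into that base alone, into separate 1 µM additions of manganese, iron and zinc, and into your planned recipe. Compare knockout with parent in each.

If manganese corrects a defect, keep the gene even when iron also corrects it. Then seek independent evidence of specificity. You could try calprotectin in defined medium, testing the knockout in a manganese-importer-deficient background against that parent, together with a manganese-starvation reporter.

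Stay with your recipe if the defect persists there. If iron or the trace solution shrinks it, run the project without iron.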